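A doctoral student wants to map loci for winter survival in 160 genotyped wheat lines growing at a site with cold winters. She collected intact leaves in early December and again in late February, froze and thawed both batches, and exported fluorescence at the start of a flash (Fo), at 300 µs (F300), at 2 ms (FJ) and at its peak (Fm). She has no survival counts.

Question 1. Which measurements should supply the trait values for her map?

She should use the February batch alone. Leaves reflect whole-plant survival better after weeks of natural frost. Mapping December values could miss survival loci or highlight irrelevant ones, and averaging the dates could dilute the signal.

Question 2. What should she calculate?

She first needs φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Her four traits are trapping, φPo × Fo; electron transport, φPo(1 − VJ)Fo; and the reaction-center densities φPo(VJ/Mo)Fo and φPo(VJ/Mo)Fm. Larger values indicate greater hardiness. The familiar Fv/Fm is a less consistent predictor.

Question 3. How can she judge those traits before mapping?

She should correlate each with dissipation, Fo minus trapping, across February line means. All four coefficients should be negative, usually around −0.4 to −0.8. Positive or mixed signs suggest incomplete acclimation and call for later sampling, before spring growth. This screen was developed in hindsight, so she should verify promising loci with whole-plant regrowth tests on lines carrying contrasting alleles.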